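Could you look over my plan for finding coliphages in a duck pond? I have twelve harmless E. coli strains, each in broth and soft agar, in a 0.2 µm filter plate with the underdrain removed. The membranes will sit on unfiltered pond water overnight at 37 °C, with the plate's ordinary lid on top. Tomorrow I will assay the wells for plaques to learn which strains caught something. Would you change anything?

Yes. Press adhesive PCR film onto every well rim, leaving no vents and keeping pressure off the membranes. Under an ordinary lid, wells can lose liquid even while touching the pond water, so expect lower broth titres and possibly nothing from agar. Phages cross the membrane without evaporation pulling them up, and your hosts can amplify them with restricted air. Set the plate on the water in a lidded tray and wrap the joint with Parafilm. Compare well volumes before and after incubation, and if any have dropped, reseal and repeat before believing a negative.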